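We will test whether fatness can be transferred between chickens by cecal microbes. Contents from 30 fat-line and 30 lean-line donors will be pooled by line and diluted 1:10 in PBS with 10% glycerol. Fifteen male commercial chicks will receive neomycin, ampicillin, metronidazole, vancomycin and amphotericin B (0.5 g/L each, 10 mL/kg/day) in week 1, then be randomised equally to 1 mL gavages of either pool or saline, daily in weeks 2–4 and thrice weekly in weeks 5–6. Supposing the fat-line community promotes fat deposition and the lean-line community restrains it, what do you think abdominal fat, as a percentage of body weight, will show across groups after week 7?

I'll start with the amounts. Each bird gets 27 gavages, so five birds need 135 mL, or about 14 g of cecal contents, which 30 donors can easily supply.

The antibiotics come to only 5 mg/kg/day each, so I doubt they will clear the gut. Would that prevent transfer? Each gavage carries about 0.1 g of contents, roughly a billion or more bacteria before storage losses, into a young community that is still assembling. Repeated for five weeks, that should establish donor organisms even with incomplete depletion. One final undosed week is unlikely to erase either them or the accumulated fat.

I also wonder about handling stress changing feed intake. However, the saline birds get the same gavages, so stress would have to act very differently between groups to reorder them. A brief daily procedure is unlikely to do that, and the glycerol supplies only about half a kilocalorie per dose against roughly a hundred or more eaten daily.

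Given the supposed effects, I expect abdominal fat percentage to be highest in fat-line recipients, intermediate with saline and lowest in lean-line recipients. The contrast between the two transplant groups should be clearest, while with five birds each, either may overlap the saline group.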